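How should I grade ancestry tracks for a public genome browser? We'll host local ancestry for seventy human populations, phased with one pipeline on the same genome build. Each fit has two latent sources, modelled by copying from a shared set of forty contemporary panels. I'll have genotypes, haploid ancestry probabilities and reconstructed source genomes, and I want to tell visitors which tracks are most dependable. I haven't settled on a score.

Best answer: Start from the fact that nobody has observed your sources. Anything classified by resemblance to go-betweens depends on those go-betweens resembling one class more than the other. The classes can be far apart without that being true.

With your forty panels as go-betweens, the tempting score, Fst between sources, could award top grades to tracks the model can barely resolve. Across real populations it can be essentially unrelated to expected accuracy, probably for that reason.

I'd show expected accuracy together with Rst, which measures how differently the panels relate to the sources. First set aside fits with almost no minor source. From probabilities X at G positions, expected r² is about [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. This assumes the model is right, and tends to flatter fits with poor panels.

Next, writing F for Fst and a and b for the sources, take Rst as the mean over panels p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). It beats source Fst, but it's a loose indicator with thin support, so publish it as a rank with no pass mark. Label the lowest-ranked tracks as possibly overconfident, and check them with simulations whose true sources are excluded from the donors.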